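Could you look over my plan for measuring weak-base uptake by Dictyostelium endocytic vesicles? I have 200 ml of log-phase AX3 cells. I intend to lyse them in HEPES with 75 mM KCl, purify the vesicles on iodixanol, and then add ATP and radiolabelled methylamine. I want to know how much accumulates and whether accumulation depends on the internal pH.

Change the lysis buffer first. Uptake needs an acidic lumen, and more than about 25 mM monovalent ions can leave these vesicles aggregated and alkalinized. Drop the iodixanol too, because lengthy purification can cost acidity that ATP may not recover.

1. Make 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh DTT. Set pH 7.3 with Tris, since KOH adds potassium. Use this throughout.
2. Lyse chilled cells by pushing them twice through a 5 µm polycarbonate filter.
3. At 4 °C, discard the pellets from 1,000×g (five minutes), 2,000×g and 4,000×g (ten minutes each). Collect vesicles at 20,000×g for ten minutes.
4. Resuspend in buffer containing 1 mM ATP and 10 mg/ml BSA. Measure uptake straight away, with and without 2 µM nigericin to collapse the gradient.

The salt limit is approximate, and not every lab sees it. Test yours on FITC-dextran-loaded vesicles by swapping increasing amounts of sucrose for osmotically equivalent KCl, watching for clumps and rising pH.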